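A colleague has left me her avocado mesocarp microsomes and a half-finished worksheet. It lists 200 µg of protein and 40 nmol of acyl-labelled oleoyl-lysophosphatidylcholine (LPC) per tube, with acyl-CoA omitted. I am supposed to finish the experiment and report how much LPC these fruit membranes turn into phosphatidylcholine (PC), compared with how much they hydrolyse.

That dose is 200 nmol/mg, whereas safflower membranes hold around 14. Such an excess could push the label into fatty acid and mask PC formation. I will measure avocado's own LPC per tube, E, by TLC and gas chromatography, and set my dose, A, equal to it. Since no threshold is established, I will also test half to five times E.

I will compare fatty acid counts with T, the counts in PC plus its likely derivative, diacylglycerol. Native LPC lowers specific activity to S = stock × A/(A + E), so I will estimate PC formed as T/(2S).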